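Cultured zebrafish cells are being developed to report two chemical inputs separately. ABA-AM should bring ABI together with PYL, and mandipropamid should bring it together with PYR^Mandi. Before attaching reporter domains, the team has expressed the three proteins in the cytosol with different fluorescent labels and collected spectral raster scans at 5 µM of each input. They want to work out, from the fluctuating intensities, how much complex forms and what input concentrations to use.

Begin with how complexes arise. At equilibrium, each receptor binds ABI in proportion to the concentration of available ligand-loaded receptor multiplied by that of free ABI. PYL can lower free ABI, but it does not reduce it to zero. Any PYR^Mandi loaded with ABA will therefore form some complex.

It is tempting to set that loading to zero because the receptor was redesigned. Yet in mammalian cells, 5 µM ABA-AM induces weak PYR^Mandi–ABI binding, probably through residual affinity. Mandipropamid has no detectable effect on PYL. As the dose falls, a weak response fades while a more sensitive one persists, so dilution can open a selective window.

To locate it, consider the fluctuations. For mean molecule numbers Ni and Nj in the focus, the autocorrelation amplitudes Gi and Gj scale as 1/Ni and 1/Nj. With C complexes, the cross-correlation amplitude Gij scales as C/(Ni × Nj). Hence X = max(Gij/Gi, Gij/Gj) estimates the fraction of the limiting partner in complex. The procedure follows from this.

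1. Because occupancy depends on expression ratios, admit only cells whose three intensities span threefold or less.
2. Determine X for both receptors with ABI under each high-dose input.
3. Because real complexes diffuse, accept small cross-correlations that fit a diffusion model meaningfully. Set those lost in noise to zero.
4. Fix the scale with that day's unlinked labels, X0, and tandem fusions, X1, giving efficiency E = (X − X0)/(X1 − X0).
5. Lower the leaking input until unwanted E is tolerable and intended E remains useful. Try 200 nM ABA-AM, anticipating a leak below 10%. Measure each input's intended efficiency separately, since ABA-AM's may be considerably lower.
6. Verify the choice by attaching the receptors to distinct structures and quantifying ABI colocalization with both before and after induction.

The suggested dose comes from sparse evidence in one mammalian cell line. The titration must establish where the window lies in fish cells.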